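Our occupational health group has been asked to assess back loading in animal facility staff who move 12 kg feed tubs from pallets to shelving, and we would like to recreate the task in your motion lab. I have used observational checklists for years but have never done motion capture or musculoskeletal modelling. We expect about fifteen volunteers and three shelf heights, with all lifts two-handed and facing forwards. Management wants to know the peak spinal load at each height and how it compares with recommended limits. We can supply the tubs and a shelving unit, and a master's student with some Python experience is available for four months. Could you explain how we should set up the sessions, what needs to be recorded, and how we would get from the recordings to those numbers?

I'd record the lifts with motion capture, force plates and measured hand forces, calculate the bending moment at the base of the spine (L5/S1), and convert it to compression with a simple back muscle model. That suits symmetrical lifts and is achievable in four months.

Visit the facility first to measure pallet heights, shelf heights and reaches. Reproduce these with one force plate under each foot, keeping the pallet and shelving off the plates. Remove any shelf panels that block the cameras, and tape over shiny metal. Allow 90 minutes per volunteer, with five lifts per shelf in random order, using their usual technique. Start from the lowest pallet layer as the worst case.

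Fit one tub's handles with six-axis load cells (force sensors), keeping it at 12 kg. Spinal load tends to peak near pickup and placement, when the pallet or shelf still carries some weight, so estimating hand forces from tub mass can inflate and mistime the peaks. Evidence on this is mixed, so compare both methods in your pilot. Without that check, report peaks as provisional and more likely high than low.

Record height, body mass, a standing calibration, about 40 reflective body markers and three or four on the tub at 100 Hz, plus forces at 1,000 Hz and ordinary video. Process one pilot volunteer completely before booking the rest, and get ethics approval under way now.

The student then labels the markers, fills short gaps and filters markers and forces at about 6 Hz. OpenSim, which is free and scriptable in Python, scales a model to each person and calculates the moment through inverse dynamics. Use the tub markers to put the handle loads into lab coordinates, and apply them at the hands without also adding the tub's mass. Dividing the moment by a muscle lever arm of 5 to 6 cm gives muscle force. Adding the upper body and hand forces along the spine gives compression. Expect roughly 2 to 5 kN.

Report each height's average peak, its range and how many people exceed the NIOSH 3.4 kN compression criterion, which is a design guide and doesn't guarantee safety. Give pickup and placement peaks separately, because the pallet pickup may dominate and make all three shelves look alike.

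Run the revised NIOSH lifting equation too, since it accounts for lifting frequency. If time runs short, the University of Michigan's 3DSSPP estimates compression from photographed postures, though it ignores acceleration and tends to underestimate peaks.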